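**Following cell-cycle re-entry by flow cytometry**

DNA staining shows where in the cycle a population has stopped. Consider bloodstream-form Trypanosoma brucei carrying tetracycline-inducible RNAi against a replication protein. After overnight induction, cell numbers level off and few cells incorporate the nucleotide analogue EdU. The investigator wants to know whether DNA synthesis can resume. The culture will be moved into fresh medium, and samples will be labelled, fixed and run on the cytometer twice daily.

A cytometer cannot distinguish cells that are unable to restart from cells that are still being induced. Conventional induction with 1 µg/ml tetracycline can exceed the requirement several hundredfold, so traces surviving a wash may maintain the block. Even 20 ng/ml can be a tenfold excess.

The remedy is to use the smallest fully arresting dose of doxycycline. Around 300 pg/ml, this potent inducer can be removed well enough for growth to return. Tetracycline, though less stable, requires about 2 ng/ml and reportedly behaves less consistently. Support for these values is narrow, coming from VSG knockdown, and each new line needs its own titration.

Prepare cultures with tetracycline-free serum and 0, 30, 100, 300, 1,000 and 3,000 pg/ml doxycycline. Include a conventionally induced reference. Adopt the lowest concentration whose growth curve matches that reference on every occasion. The lower doses matter because an effective concentration may still be excessive.

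Pulse about 3×10^5 cells per ml for 12 hours, wash in 20 ml of medium, and maintain selection. Sample for three days or more, measuring target mRNA too. Reinduction checks for RNAi escape, while dilution cloning at washout reveals what fraction recovers.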